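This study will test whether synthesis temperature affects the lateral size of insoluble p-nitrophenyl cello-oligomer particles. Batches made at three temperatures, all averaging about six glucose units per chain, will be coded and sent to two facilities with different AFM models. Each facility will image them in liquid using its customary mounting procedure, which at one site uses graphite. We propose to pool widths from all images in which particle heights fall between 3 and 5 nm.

Pooling on that rule could mistake an effect of the support for a difference between sites or batches. This material forms rounded, soft, poorly tracked features on graphite and appears as rigid sheets on mica, yet both would pass the height filter.

Both facilities will therefore use freshly cleaved, untreated mica, and graphite images will not enter the width analysis. Operators will apply 60 µL of aqueous suspension, at about 4 mg/mL, to 1 cm² and allow 16 hours of drying at room temperature. They will rinse with deionised water, clear droplets with carbon dioxide, and confine about 220 µL of 50 mM sodium acetate, pH 5.0, within a set hydrophobic border. Imaging will use low-force tapping with soft, sharp probes.

Only isolated sheets with matching trace and retrace and repeatable outlines will count. If fields are crowded, loading will be reduced equally for every batch. Conclusions will apply to mica-bound, dried and rehydrated particles, since evidence on support effects is sparse and never-dried deposition has not been compared with this procedure.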